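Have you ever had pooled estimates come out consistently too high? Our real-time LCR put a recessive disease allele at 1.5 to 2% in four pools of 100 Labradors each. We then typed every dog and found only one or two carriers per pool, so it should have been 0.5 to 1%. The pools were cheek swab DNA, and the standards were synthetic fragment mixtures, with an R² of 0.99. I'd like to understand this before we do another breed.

A consistent overestimate most likely means the synthetic standards don't behave like swab DNA, which R² won't reveal. I'd consider these in order:

1. Background ligation on normal DNA could add your extra percentage point. Run a pool of confirmed clear dogs. If it reads near 1%, raise the ligation temperature slightly or shorten the hold. If you read a dye in a separate, hotter step, try shortening that too, since false ligation may continue there.
2. Misquantified fragments or unequal target input could shift the curve. Dilute carrier DNA into clear DNA at 1:25, 1:50 and 1:100, giving 2, 1 and 0.5% allele. If these read high, adopt them as your standards.
3. Swabs contain variable bacterial DNA, so pool by dog-specific qPCR, though this usually causes scatter in both directions.

Recheck your four typed pools against the genomic standards before the next breed, and use digital PCR if the bias persists.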